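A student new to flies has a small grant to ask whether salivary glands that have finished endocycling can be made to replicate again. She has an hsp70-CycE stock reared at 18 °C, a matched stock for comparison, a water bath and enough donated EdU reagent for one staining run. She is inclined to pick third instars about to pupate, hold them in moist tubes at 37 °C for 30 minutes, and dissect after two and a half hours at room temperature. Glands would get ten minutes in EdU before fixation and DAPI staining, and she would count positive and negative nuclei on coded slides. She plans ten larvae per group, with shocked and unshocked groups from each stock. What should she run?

Glands from larvae about to pupate should have stopped replicating, so three of the four groups are expected to be blank. If the fourth is blank too, the slides could mean that the glands resist Cyclin E, that the transgene was never induced, or that the staining failed. With a beginner's hands and one run of reagent, that ambiguity is the main risk.

Several other worries are already covered. Lingering endocycles or leaky expression, which rearing at 18 °C should limit, would appear in the unshocked groups, and any effect of heat alone would appear in the shocked comparison stock. Ten minutes of EdU is brief, but polytene nuclei have many forks and should label well. The single time point could miss a late response, although endocycle S phases last for hours, and splitting forty larvae across several times would weaken every comparison.

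Nothing yet shows that this stock, warmed in these tubes, makes enough Cyclin E to drive replication. The small imaginal ring cells at the neck of the gland may take up EdU and vouch for the chemistry, but they cycle without help. The eye disc can answer both questions. It normally has a stripe of labelled cells just behind an unlabelled furrow, and a pulse of Cyclin E should push extra cells in and behind that furrow into S phase, probably still visibly at this interval.

She should run the four groups as planned, leaving the eye discs and glands attached to the mouth hooks so that they share the same drops of reagent. Scoring should cover the large secretory nuclei, with each larva as one replicate. Labelled glands confined to the shocked transgenic group would indicate renewed DNA synthesis. Blank glands beside discs with extra labelling would support resistance to this pulse at this time, whereas blank glands beside normal or unlabelled discs would leave the question open.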